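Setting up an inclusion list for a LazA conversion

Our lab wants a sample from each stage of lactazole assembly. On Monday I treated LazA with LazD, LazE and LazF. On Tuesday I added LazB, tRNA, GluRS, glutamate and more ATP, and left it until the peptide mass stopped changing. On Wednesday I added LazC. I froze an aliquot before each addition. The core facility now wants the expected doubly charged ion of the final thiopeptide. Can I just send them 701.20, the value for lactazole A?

Put 692.20 at the top of the list. Your main product should be Dha4-lactazole, which is one water lighter than lactazole A, and the native compound should be minor.

What decides this is that LazC was absent on Tuesday. Having the azoles already in place does not stop the remaining serines from reacting. Given time, the dehydratase converts all five, including the one that survives in the natural product. Had you added LazB and LazC together, you would expect the opposite error, a product 18 Da heavy with one dehydration missing. Ring closure probably captures the peptide before slow sites react, although that explanation is inferred from endpoint data.

You can check your samples as follows.

1. Run the aliquot taken just before LazC. Subtract 20.026 Da per azole from the LazA mass, and divide the remaining loss by 18.011. About 90 Da means five dehydrations, whereas the native four would give 72 Da. A larger loss should make you examine threonines.
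2. Subtract the leader amide and another 18.011 Da from that intermediate to get the neutral macrocycle. Add 2.015 and halve the result for the 2+ ion.
3. Have the facility extract 692.20, 701.20 and 710.21 with windows of about 0.1 m/z. Looking only at 701.20 could make a good conversion seem a failure.
4. Ask also for the leader amide trace and a window of ±100 m/z around the 4+ precursor, which will expose stalled linear peptides.
5. Use MS/MS to locate the extra dehydration. Call a peak native only if its retention time and fragments match an authentic standard.

If you also need lactazole A itself, set up another tube with everything present from the outset. Use 1–2 µM of each enzyme and 10 µM compatible glutamyl tRNA, with GluRS, glutamate and Mg-ATP, overnight at 25 °C.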